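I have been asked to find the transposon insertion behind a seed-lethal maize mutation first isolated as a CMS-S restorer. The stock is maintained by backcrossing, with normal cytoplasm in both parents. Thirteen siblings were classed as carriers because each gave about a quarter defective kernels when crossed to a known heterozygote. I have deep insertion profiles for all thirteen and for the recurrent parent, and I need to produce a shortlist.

The natural first move is to keep the insertions shared by all thirteen carriers and subtract those in the recurrent parent. Is there any reason not to?

That filter is risky when plants are chosen for fertility after transmission through CMS-S pollen. Only restored grains function there, and mutations at many loci restore them, so every cross selects for new restorers. A fertile descendant can then lack the original insertion, and I would have to allow a few absences.

These parents have normal cytoplasm, though. Their pollen works without a restorer, so a new one gains no advantage. The siblings were also identified by failure to complement this particular mutation, which a mutation elsewhere would not ordinarily mimic. All thirteen should carry the same allele.

I will therefore require thirteen of thirteen, with the usual check of read coverage. An unlinked insertion heterozygous in the carrier parent has only about one chance in 8,000 of passing. Linked insertions may survive, so I will separate them with recombinants and confirm the gene with an independent allele.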